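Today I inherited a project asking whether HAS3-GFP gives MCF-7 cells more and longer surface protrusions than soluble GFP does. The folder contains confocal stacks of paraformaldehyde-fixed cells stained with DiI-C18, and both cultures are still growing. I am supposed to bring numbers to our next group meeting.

I should trace HAS3-GFP itself, starting in living cells, against a GFP-tagged surface membrane protein that induces no tubules. Our soluble GFP control needs replacing because very thin protrusions contain little cytoplasm.

Starting live matters because HAS3 protrusions are vulnerable to fixation, which can shorten such structures or leave only about half. I will take GFP counts and lengths from both groups, fix them, and measure again. If either declines, I will stay with fast, low-light live imaging.

The existing stacks may hide a second loss. DiI can fail to fill induced tubules, which would penalize HAS3 cells more than controls. That is known only qualitatively for a different protein, so I will trace both channels independently and calculate DiI-to-GFP ratios for counts and matched lengths. A deficit beyond my repeat-tracing error rules out this staining. My fallback stain is NBD-C6-sphingomyelin, which reaches farther along tubules but requires red constructs and the same validation.

I will report attached protrusions over 5 µm and list detached pieces separately.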